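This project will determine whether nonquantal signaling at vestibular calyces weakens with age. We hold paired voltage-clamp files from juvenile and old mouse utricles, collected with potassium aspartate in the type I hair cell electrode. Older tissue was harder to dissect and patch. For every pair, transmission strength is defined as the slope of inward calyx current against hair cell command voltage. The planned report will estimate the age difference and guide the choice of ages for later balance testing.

A calyx can respond to presynaptic commands even after the hair cell seal is gone, because the exposed pipette ejects K+ onto it. Pooling all slopes could therefore turn age-related seal fragility into an apparent synaptic difference, or conceal a real one.

An analyst blind to age will first screen each block's presynaptic current before leak subtraction. Acceptance rests chiefly on membrane capacitance, visible with ±10 mV steps around −100 mV, and on nonlinear activation with tails. Holding voltage divided by current should exceed about 100 MΩ. A straight, offset-corrected current-voltage relation crossing the origin marks failure.

Supporting signs of failure will be equal on and off calyx jumps and slow kinetics matching the calyx's own +10 mV step response to within roughly 10%. Since these benchmarks derive from young cristae, we will check them against clearly intact pairs at each age.

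Only verified blocks will contribute slopes to the age comparison, with pairs nested within animals. We will report failed and unverifiable blocks by age and repeat the comparison without borderline recordings.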